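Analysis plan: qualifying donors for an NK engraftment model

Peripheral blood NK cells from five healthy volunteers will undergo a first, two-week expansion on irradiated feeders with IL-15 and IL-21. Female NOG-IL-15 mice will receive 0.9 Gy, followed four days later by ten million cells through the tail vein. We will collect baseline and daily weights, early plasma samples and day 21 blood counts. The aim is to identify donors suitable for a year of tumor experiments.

Donors will be judged on cells that have finished culture with a cytokine-free rest. Supplementing until injection might seem to protect potency, but the activated cells can bring on weight loss within 24–48 hours, even after thorough washing. Its severity varies by donor, so we could harm mice and reject otherwise usable volunteers.

Two days before transfer, we will wash each culture and reseed it at one million cells per mL in RPMI containing 10% serum. No subsequent feed will contain cytokines. Cultures will be oversized to allow for attrition.

Paired staining before and after the rest must show a decline in CD69, with viability, CD16, NKp46 and NKG2D maintained. For each mouse, we will calculate weight change as 100 × (current weight − baseline weight) / baseline weight, and report the lowest value through 48 hours. Approved humane endpoints apply throughout.

A donor qualifies if weights are stable, plasma human IFN-γ is low or undetectable, and human CD45⁺CD56⁺ cells remain on day 21. Donors with lingering activation or weight loss will be retested after four days of rest or replaced, since evidence is limited and the best duration is unsettled.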